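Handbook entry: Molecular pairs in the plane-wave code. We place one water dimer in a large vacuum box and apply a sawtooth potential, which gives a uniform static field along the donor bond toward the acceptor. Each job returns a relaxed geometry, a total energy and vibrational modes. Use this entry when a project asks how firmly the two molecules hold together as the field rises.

1. Relax the same conformer at every field F, including zero, so that a change of shape does not pass for a trend. Check convergence with box size.

2. Relax each monomer in the same box and field, with its dipole aligned. The field stabilizes lone molecules too, and zero-field references would count that as binding.

3. Report strength as D(F) = E_donor(F) + E_acceptor(F) − E_dimer(F), noting that it includes deformation and reorientation costs. Larger values mean stronger binding. This choice matters most, because the hydrogen-bond length can stay nearly constant while binding grows, and its force constant describes only the curvature of the well.

4. Plot the donor O–H shift, ν(F) − ν(0), against D, because a growing red shift supports strengthening. Include the monomer's shift, since the field also moves that frequency.

5. Follow D wherever they disagree. Near 0.5 V/Å, the stretch can shift red while binding stalls or slightly weakens. Agreement at higher fields is qualitative and rests on few dimers, so locate the onset in your own scan.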